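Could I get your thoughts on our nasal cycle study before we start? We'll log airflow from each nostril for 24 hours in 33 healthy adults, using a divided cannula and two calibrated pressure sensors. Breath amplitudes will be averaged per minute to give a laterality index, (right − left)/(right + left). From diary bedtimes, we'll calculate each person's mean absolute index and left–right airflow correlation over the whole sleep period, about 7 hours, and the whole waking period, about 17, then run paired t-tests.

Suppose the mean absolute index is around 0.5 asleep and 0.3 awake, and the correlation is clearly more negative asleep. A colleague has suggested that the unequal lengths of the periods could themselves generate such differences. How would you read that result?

I would start with what duration does to the arithmetic. Averaging a signed index over 17 hours would cancel more left and right episodes than averaging over seven. But taking each minute's absolute value first prevents that cancellation, so a longer period improves precision without lowering the expected mean. Correlation can be somewhat biased when a window contains few cycles, but seven hours should usually include substantial reciprocal variation. I would expect mainly extra scatter, rather than a clear shift across 33 people.

Next I wonder what the equipment does besides record. Prongs can shift against a pillow, tubing can kink or collect condensate, and tape can loosen. To raise the mean from 0.3 to 0.5, a blocked channel reading near 1 would have to occupy nearly 30% of the night on average. That seems unlikely and would be obvious in the traces. The cannula's slight obstruction and any nonlinearity in the sensors apply in both periods.

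Then there is what the diary labels include. Waking brings exercise and speech, which move both amplitudes together and make their correlation less negative, although shared scaling largely cancels in the index. Sleep brings lying down, which congests the lower nostril when someone lies on one side. These are real influences on airflow, but they limit attribution to sleep itself.

I would read the result as stronger nostril dominance and more reciprocal airflow during the sleep period, with posture and steadier breathing probably contributing. Unequal duration is not a credible explanation for differences this large. Repeating the calculation in seven-hour waking windows should preserve them and answer your colleague.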